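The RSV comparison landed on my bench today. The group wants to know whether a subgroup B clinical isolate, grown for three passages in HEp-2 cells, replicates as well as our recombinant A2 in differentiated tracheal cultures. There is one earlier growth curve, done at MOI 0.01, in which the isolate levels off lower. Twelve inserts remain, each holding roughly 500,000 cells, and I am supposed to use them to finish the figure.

Repeating 0.01 could simply reproduce an artifact. Passaging can enrich defective particles that escape titration and suppress growth even at that dose. Diluting the inoculum makes them much less likely to share a cell with intact virus.

With twelve inserts, I will test each strain in triplicate at 0.001 and 0.1, using 500 and 50,000 infectious units. The lower dose is my main comparison, provided every insert becomes infected. If the isolate lags only at 0.1, I will suspect the preparation and try an independent one. Lagging at both would support poorer replication.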